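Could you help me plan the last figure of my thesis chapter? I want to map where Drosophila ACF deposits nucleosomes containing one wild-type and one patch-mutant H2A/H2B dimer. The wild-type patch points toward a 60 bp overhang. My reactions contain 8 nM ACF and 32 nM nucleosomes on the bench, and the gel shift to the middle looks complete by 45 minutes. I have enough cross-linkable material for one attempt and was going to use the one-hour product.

Save that material until you know when the reaction ends. I expect your octamers to keep moving toward their intact patch, beyond the middle. With limiting ACF they can linger there for hours and take days to move on, so you would probably map an intermediate.

1. Start on Monday, withdrawing aliquots at 0, 1, 4, 16 and 60 minutes, then 4, 17, 48 and 90 hours. This timing is only qualitatively supported, and your preparation may be quicker.
2. Set up a second tube with 100 nM ACF, also sampled at 15 and 30 seconds. It should preview the band's rise and fall.
3. Include symmetric wild-type nucleosomes, and leave an ATP-free tube out until Friday.
4. Score centered, end-positioned and free DNA per lane. ATP-dependent free DNA or hexasomes may be real products.
5. Challenge any plateau with fresh ATP and, separately, fresh enzyme.
6. Cross-link once late samples several-fold apart match one another and the 100 nM tube. If the bands are still shifting, claim only a direction.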